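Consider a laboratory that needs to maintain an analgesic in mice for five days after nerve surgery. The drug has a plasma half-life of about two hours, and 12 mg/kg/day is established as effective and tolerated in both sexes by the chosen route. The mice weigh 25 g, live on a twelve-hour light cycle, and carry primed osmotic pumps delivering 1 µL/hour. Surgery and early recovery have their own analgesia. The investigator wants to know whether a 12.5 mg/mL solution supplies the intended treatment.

A daily total describes treatment well when the drug either arrives steadily or leaves slowly. It becomes misleading when a rapidly cleared drug depends on the animal's drinking. Mice drink chiefly after dark, and between drinks the fraction remaining is 0.5^(hours ÷ half-life). Meloxicam in water, with its half-life of roughly 2.3 hours, thus slips below estimated therapeutic levels during daylight. Five days at 20 mg/kg/day can nevertheless cause intestinal injury and serious illness, especially in females, so a different drug or route is needed.

In the present example, the pump runs at the same rate whether the mouse is drinking or asleep. There is no daily pause in delivery, and the short half-life simply means that levels settle within about ten hours.

The standard calculation therefore applies. Each mouse needs 12 × 0.025 = 0.3 mg/day, and the pump delivers 0.024 mL/day. Dividing gives 12.5 mg/mL, so the solution is correct. The investigator should proceed, monitor pain as usual, and check residual pump volume at removal.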